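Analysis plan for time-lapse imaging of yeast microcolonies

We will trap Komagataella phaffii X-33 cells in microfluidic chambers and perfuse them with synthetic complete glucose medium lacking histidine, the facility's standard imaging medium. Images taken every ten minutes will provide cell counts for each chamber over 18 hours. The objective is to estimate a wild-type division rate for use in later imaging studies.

The usual first move would be to pool the chambers, fit an exponential, and label the result wild type. That risks a low estimate, because X-33 cultures grow more slowly in this medium than when it contains histidine. The size of the effect under perfusion will have to be measured.

We will therefore image X-33 and its ancestor CBS7435 with and without histidine, using independent starter cultures as replicates. For each, we will estimate the delay before growth and, separately, the slope of ln(cell count) against time during exponential increase.

The main contrast will be the response to histidine in each strain. A benefit restricted to X-33 will be read as a limitation of that stock, and equal benefits as a probable general nutritional effect. If neither responds, we will report no detectable limitation. A second, higher concentration will be included because the requirement is unknown.

X-33's own rate will come from supplemented chambers unless histidine makes no difference. Since X-33 carries dozens of additional mutations, CBS7435 will supply the lineage's wild-type value in either case.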